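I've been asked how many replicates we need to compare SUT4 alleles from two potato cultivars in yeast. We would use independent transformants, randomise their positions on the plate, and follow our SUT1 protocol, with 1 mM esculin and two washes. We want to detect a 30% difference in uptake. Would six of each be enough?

Edge effects are the obvious concern, but randomised positions keep them from favouring either allele. What bothers me is that the calculation assumes a signal, under conditions designed for a stronger responder. Below a test's detection floor, unequal activities all look like zero. Bacterial CRISPR defences show this pattern: a weakened one can look dead against phage, probably overwhelmed by repeated infection, while still excluding plasmids.

Both my alleles belong to a low-affinity transporter, probably scarcely occupied here. I could be replicating background and declaring them equal.

Since 1 mM esculin can hide functional SUT4 entirely, the replicate count must wait. Findings elsewhere are inconsistent, so I'll pilot 1, 2, 4 and 8 mM at pH 5 with matched empty vectors, expecting to use 8 mM. I'll confirm competition by 20 mM sucrose, then calculate the number from the background-subtracted signal and its scatter at that concentration.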